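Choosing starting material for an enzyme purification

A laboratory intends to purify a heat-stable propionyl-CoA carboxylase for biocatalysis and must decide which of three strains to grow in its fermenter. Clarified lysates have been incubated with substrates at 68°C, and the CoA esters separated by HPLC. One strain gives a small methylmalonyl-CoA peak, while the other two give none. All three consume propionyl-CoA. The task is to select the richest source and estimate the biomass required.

Measure the formation of [¹³C]methylmalonate from [¹³C]bicarbonate before selecting or rejecting any strain. In a hot lysate, the thioester peak reflects a balance between synthesis and hydrolysis, so the apparent winner may merely destroy its product most slowly. Hydrolysis requires no further pathway enzyme, which makes succinate an unsafe proxy as well.

Repeat each assay with 40 mM labeled bicarbonate, withdrawing aliquots at 0, 5 and 10 minutes. Omit ATP and propionyl-CoA in separate controls. Dry the quenched aliquots under nitrogen, never heating them in acid, and treat them with MTBSTFA and dry acetonitrile (1:1) for 30 minutes at 70°C. On GC-MS, use standards to tell methylmalonate from succinate. The labeled product is the m/z 290 signal less the natural contribution, about 24% of m/z 289.

Ranking strains and calculating biomass additionally require calibrated recovery and an allowance for intact thioester and later metabolites. Because the approach has had little testing across organisms, spike each lysate with methylmalonyl-CoA at 68°C. The HPLC result stands wherever the spike is stable, while loss without methylmalonate calls for downstream analysis.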